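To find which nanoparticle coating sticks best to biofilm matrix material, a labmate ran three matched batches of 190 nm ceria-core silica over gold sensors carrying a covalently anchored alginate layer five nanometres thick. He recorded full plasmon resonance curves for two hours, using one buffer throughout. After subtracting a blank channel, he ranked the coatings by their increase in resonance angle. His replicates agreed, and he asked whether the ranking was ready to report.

Report the angle ranking as it stands. Angle becomes misleading when particles enter a living biofilm micrometres thick, whose base can loosen and offset their signal for hours. In that setting, reflectivity at the dip minimum is the better early indicator. These sensors carry only five nanometres of anchored alginate, which stays well inside the sensing depth and has no biomass to lose from it. The blank-corrected angle increase therefore tracks bound particles, and it answers his question about sticking without any change of readout.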